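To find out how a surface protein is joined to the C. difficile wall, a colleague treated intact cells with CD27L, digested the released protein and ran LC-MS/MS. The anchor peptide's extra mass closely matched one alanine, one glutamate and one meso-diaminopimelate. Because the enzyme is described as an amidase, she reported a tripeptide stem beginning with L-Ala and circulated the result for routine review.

The match establishes composition only, and the alanine more likely comes last. This preparation can yield stems beginning at D-Glu, whatever the enzyme's annotation, and a tetrapeptide without L-Ala has the tripeptide's exact formula.

She should search again with trimmed stems included and read the fragments. Glu loss (129.043 Da) leaving y ions shifted by 243.122 Da, together with C-terminal Ala loss (89.048 Da), supports trimming. Her version predicts losses of 71.037 and 200.080 Da. Until several stem-specific ions agree, she should put D-Glu first and label the order provisional.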